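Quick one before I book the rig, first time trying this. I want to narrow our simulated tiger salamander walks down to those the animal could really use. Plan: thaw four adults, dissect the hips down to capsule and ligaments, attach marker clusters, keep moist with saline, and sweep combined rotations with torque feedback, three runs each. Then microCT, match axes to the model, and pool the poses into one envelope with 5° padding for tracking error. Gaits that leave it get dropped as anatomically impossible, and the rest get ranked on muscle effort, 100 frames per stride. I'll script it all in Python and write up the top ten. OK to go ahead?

Dropping a gait as impossible requires the measured envelope to contain everything the living hip can do, so I am looking for ways it could come out too small or misplaced. Removing muscle generally frees a joint, and pooling four animals widens the envelope further, so both err on the safe side. One freeze and thaw, with saline afterwards, is unlikely to alter the ligaments much. Sweeping combined rotations also captures coupling that separate angle limits would miss.

I am less comfortable with what the joint is made of. Cadaver envelopes are easiest to interpret in birds and mammals, where well-ossified surfaces guide movement and provide landmarks. An adult salamander has thick cartilage caps on the femur and a partly cartilaginous pelvis. Ordinary microCT shows these poorly, so axes fitted to the visible bone may differ from those in the model. Rotation about the femoral shaft is especially vulnerable, and it matters greatly in a sprawling walk. An offset there could exceed padding intended only for tracking error.

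That cartilage and the loose capsule are also compliant. Body weight and muscle force can compress and shift the joint, so the angle reached at a chosen rig torque need not be a hard anatomical stop. Walking may well stay comfortably inside it, but with your rule, one stray frame in a hundred removes a gait before its effort is ever scored.

I would book the rig, with two precautions. After the sweeps and the first scan, contrast-stain and rescan with the markers attached, so you can define axes using the cartilage while checking for shrinkage. Then, before discarding anything, confirm that hip poses from real walking fall inside the envelope, keeping near-boundary gaits as uncertain until they do. I am fairly sure the approach can reject grossly unrealistic walks, but much less sure that a miss of a few degrees means impossible.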